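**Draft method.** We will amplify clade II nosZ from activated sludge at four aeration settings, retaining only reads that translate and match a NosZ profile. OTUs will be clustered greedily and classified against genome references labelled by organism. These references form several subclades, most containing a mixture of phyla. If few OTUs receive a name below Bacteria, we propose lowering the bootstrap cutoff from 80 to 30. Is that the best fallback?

**Comments.** Off-target amplification is the obvious explanation for nameless reads, but your profile filter should remove it. More relevant is that neighbours in sequence are strangers in taxonomy. A classifier facing such references probably spreads its votes over several incompatible answers, and lowering the threshold merely accepts a weak winner.

Your mixed subclades could do this, so that an aeration response is either left anonymous or credited to the wrong phylum. This is inferred from nrfA, and the following would test it for nosZ:

1. Assign each reference copy to a well-supported subclade on a protein tree, marking doubtful ones as unassigned.
2. Prefix every rank with the subclade, from `SubcladeX_Bacteria` through `SubcladeX_Genus`.
3. Classify against the same references with and without prefixes. If the labels are at fault, many anonymous OTUs should acquire a subclade.
4. Set the cutoff from errors on held-out references.
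5. Try OptiClust at 97% too, as greedy clustering may cost further resolution in a diverse gene.
6. Report each OTU's subclade with its deepest supported taxon.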